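To map who talks to whom in the brain, physiologists place fine pipettes on two neurons and test for a connection. In rat hippocampal slices, this can reveal far fewer links than optical methods do. Fluid escaping from the pipettes possibly suppresses transmission beforehand. When every observation involves the same intrusion, consistency cannot expose it.

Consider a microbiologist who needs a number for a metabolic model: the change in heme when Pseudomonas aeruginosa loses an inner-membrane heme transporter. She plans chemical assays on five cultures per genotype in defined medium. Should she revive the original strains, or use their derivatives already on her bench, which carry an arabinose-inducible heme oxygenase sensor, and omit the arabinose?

The convenient option leaves an active probe in every sample, where it may shift matters before measurement begins. Like a pipette, a genetic switch can leak, and this one releases an enzyme that breaks down heme. Changing to a chemical readout doesn't help while that enzyme remains in the cells. Her model could inherit a number pointing the wrong way.

She should revive the originals, because a sensor switched off is still a sensor present. A transporter mutant can show a shortage by both fluorescence and chemistry, keep it without inducer, and have a surplus without the sensor. Evidence for such reversals is narrow, and leakage remains only a plausible explanation. She should grow the original strains side by side, match heme supply and harvest time, and give the model their ratio of heme per unit biomass.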